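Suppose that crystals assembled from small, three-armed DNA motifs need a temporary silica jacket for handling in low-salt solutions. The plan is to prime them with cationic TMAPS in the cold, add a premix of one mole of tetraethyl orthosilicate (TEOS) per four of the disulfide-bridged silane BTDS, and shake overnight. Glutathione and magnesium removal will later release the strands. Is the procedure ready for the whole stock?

The plan assumes that a product will take after the most abundant ingredient in its feed. Yet when components are incorporated at different speeds, a scarce, fast one can form the structure that holds everything together.

In this premix, the small TEOS molecule probably enters the coating ahead of the cumbersome BTDS. Ordinary silica is indifferent to glutathione, so the entire stock might be sealed for good. For these crystals that remains a conjecture: the evidence comes from DNA origami crystals, and outcomes elsewhere are mixed.

On origami, however, TEOS can prevent dissolution even when outnumbered five to one. A pilot should therefore compare the premix with BTDS alone, supplied liberally to make up for its sluggishness. The origami starting point is about 1.9 µL of undiluted BTDS per 40 µL of primed crystals, warmed stepwise from 4°C over eight hours and shaken overnight. Raise dose and duration until coated crystals survive three hours in magnesium-free EDTA buffer. Adopt a recipe only if three hours in fresh 10 mM glutathione, followed by washing, makes them fail that same challenge.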